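As a pyramidal probe leaves a deeply indented nucleus, the cell's membrane tension signal can rise just when it ought to relax. Withdrawal probably stresses the cell afresh. Substitute a sharpened cylinder, and the signal stays level or dips.

People modelling shaken flasks meet an equally disproportionate effect. A tiny corner where base joins wall leaves the calculated wave far too low, probably by disrupting flow, while adjusting surface tension changes little. Although the physics differs, both outcomes turn on fine details of the surface touching the sample.

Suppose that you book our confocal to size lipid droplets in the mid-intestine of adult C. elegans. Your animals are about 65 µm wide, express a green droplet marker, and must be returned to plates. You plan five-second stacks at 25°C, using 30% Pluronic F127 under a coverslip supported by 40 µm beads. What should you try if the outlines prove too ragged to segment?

The surface touching your sample is the coverslip, and its height deserves the attention those researchers give to tips and corners. Adjusting segmentation thresholds could be as fruitless as tuning the flask's surface tension. If the glass grips too lightly, droplets shift between slices and neighbours merge into falsely large objects.

In this case, change the gap. Adults move around 120 µm in five seconds in gel alone, and 40 µm beads can still leave 24 µm. To reach 1–2 µm, we recommend 30 µm beads, which reduce your worms to just under half their diameter. Mix them into cold gel, seat the coverslip on a single layer within two minutes, and limit sessions to ten minutes for good recovery. Results differ among laboratories, so begin your booking by measuring five-second displacements in several animals.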